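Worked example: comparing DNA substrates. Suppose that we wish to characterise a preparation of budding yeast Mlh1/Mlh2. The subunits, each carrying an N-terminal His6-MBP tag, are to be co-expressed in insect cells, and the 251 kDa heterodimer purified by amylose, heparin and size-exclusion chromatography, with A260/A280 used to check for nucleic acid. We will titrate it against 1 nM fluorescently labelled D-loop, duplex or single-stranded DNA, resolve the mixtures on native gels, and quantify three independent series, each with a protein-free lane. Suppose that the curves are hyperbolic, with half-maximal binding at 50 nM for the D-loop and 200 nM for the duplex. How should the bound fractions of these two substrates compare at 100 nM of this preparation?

For a hyperbolic curve that approaches complete binding, the bound fraction is P/(K + P), where P is the free protein concentration and K is the concentration giving half-maximal binding.

We know only the total protein added, so we should ask whether binding removes enough to matter. With 1 nM DNA, even two or three heterodimers per molecule would take up only a few percent of the 100 nM supplied. We can therefore treat free and total protein as equal. Both half-maximal values were also measured with this same tagged preparation, so they apply directly.

For the D-loop, the bound fraction is 100/(50 + 100), or 0.67. For the duplex, it is 100/(200 + 100), or 0.33.

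The fourfold difference in apparent affinity would give a fourfold difference in binding only at protein concentrations well below 50 nM, because the ratio narrows as the D-loop approaches saturation. At 100 nM, about two-thirds of the D-loop and one-third of the duplex should be bound, a twofold difference in favour of the D-loop.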